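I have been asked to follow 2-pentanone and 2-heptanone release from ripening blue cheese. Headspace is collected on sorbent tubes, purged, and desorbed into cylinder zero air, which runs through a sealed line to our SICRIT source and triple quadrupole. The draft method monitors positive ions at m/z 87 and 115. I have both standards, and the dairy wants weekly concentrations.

What will actually ionise these ketones? The purge removes the cheese's moisture, and the cylinder supplies almost none. My first guess would be NO⁺ adducts, but very dry air can still give proton transfer, from an m/z 29 ion that is probably N₂H⁺. Subtracting the proton affinity of N₂ (494 kJ/mol) from that of a small ketone (810–840) leaves roughly 320–350 kJ/mol. That can destroy nearly all the MH⁺ without collision energy. Both ketones would feed m/z 45, leaving my planned channels almost empty.

So I need water in the carrier. I will bubble about three quarters of the inlet flow through pure water, joining it downstream of the tube, and wait at least eight minutes. A blank scanned from m/z 10 should show water clusters at 37 and 55 instead of 29, 30 and 32. Then I will calibrate and measure at that same humidity, watching the hydrates at 105 and 133 too.

The mechanism is inferred from limited evidence, so I will first run each standard both ways on our instrument.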